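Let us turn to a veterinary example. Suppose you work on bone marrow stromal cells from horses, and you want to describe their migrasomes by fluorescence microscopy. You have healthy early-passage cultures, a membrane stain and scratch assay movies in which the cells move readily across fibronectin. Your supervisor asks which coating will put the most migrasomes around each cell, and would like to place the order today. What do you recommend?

A quick answer of fibronectin would mistake evidence about movement for evidence about yield. Think about what a migrasome needs. It grows on a retraction fibre, and a cell can stretch out such a fibre simply by pulling back its edge. Human marrow stromal cells do this while going nowhere. For them, poly-L-lysine tends to give more migrasomes per cell than fibronectin, laminins or collagen IV, probably because the fibres stay better anchored.

That evidence is modest, and horse cells may differ, so order poly-L-lysine as your leading candidate and test it against fibronectin. Put each on glass at 5 µg/cm², seed the cells well apart, and fix after one day. Stain with wheat germ agglutinin and confirm some structures with a migrasome marker validated for horses.

Now count right around each cell, including those with no trail. Score upwards of 50 cells per surface, do the experiment three times independently, and ask whether the same median comes out on top. Your scratch movies could never have told you that.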